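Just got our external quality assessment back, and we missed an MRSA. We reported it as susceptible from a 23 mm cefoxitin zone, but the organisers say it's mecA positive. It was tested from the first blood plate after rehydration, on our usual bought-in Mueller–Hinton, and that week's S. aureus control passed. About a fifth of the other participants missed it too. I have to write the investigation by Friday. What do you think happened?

My best bet is a heteroresistant MRSA, with mecA expressed weakly enough to give a borderline zone. With a 30 µg cefoxitin disk, susceptibility starts at 22 mm, so ordinary variation could explain your 23 mm. A fifth of participants missing it also points to a difficult strain. Testing the first plate after rehydration may have contributed, since freshly revived cells can behave atypically.

The next possibility is that faint growth or small colonies inside the zone were overlooked. After that comes a small technical bias, such as a light inoculum, short incubation or an incubator above 35°C. A susceptible control can pass despite these, so check whether its recent zones have run above target. Check the sample labelling too, although a mix-up is less likely.

Subculture the retained material today, or request a replacement. Test the first and second passages using a measured 0.5 McFarland suspension at 35°C, alongside your usual control and an MRSA control such as NCTC 12493 or ATCC 43300. Include a second agar lot if available. Have two people read the plates independently in good light, at your standard time and at 24 hours. Also run mecA PCR or a PBP2a test, taking growth from the cefoxitin zone edge.

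A positive confirmation with persistently susceptible zones supports weak expression. A change with passage, lot or reader points to that factor, though a millimetre or two could be chance. If PCR is negative, suspect a mix-up or loss of mecA and send your culture to the organisers.

For Friday, I'd write: "The probable cause is low-level expression of methicillin resistance, giving a zone close to the breakpoint. Internal QC passed, approximately 20% of participants also missed it, and confirmation is pending." As corrective actions, propose two subcultures for lyophilised material, PBP2a or PCR for zones of 22 to 24 mm, and a review of recent patient isolates in that range.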